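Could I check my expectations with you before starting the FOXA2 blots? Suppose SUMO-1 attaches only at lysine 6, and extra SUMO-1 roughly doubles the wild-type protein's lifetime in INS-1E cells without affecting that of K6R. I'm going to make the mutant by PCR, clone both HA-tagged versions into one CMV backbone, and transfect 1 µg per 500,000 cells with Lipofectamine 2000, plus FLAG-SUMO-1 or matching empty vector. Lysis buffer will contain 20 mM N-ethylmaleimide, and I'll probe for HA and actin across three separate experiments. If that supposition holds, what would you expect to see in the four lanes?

A blot reports how much protein has accumulated, which at steady state is proportional to its synthesis rate times its lifetime. With the same CMV promoter driving synthesis, doubling the lifetime should roughly double the signal. The N-ethylmaleimide inhibits SUMO proteases, so conjugates should survive lysis.

Could K6R look less stable simply because its plasmid is delivered or expressed less well? A single codon change in the same backbone is unlikely to alter uptake, transcription or mRNA survival much, and three experiments will average out ordinary transfection scatter. More importantly, you are comparing each plasmid with itself, with and without SUMO-1. Even a weaker mutant preparation would lower both K6R lanes together and leave their ratio alone, so that doesn't change my prediction.

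For wild type plus empty vector, I'd expect the main HA-FOXA2 band at roughly 50 kDa, perhaps with a faint conjugate from endogenous SUMO. Wild type plus FLAG-SUMO-1 should give about twice the total HA signal relative to actin, with a clearer conjugate roughly 15 to 20 kDa above the main band. K6R plus empty vector should show just the main band, similar to wild type alone, or weaker if endogenous SUMO already provides some protection. K6R plus FLAG-SUMO-1 should look the same as K6R alone, with no increase and no shifted band. Actin should be even across all four.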